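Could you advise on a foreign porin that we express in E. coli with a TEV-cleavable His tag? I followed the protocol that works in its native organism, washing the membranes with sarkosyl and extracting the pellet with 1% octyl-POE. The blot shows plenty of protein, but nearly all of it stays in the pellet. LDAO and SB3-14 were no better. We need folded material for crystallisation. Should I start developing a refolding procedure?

Try extracting untreated total membranes first. In E. coli, sarkosyl pretreatment can leave a porin insoluble in detergents that would otherwise extract it, even when the protocol works in its native host. Your pellet therefore does not establish misfolding.

Rotate small portions, with and without pretreatment, in 1% SB3-14 or 5% Elugent overnight at 4 °C. Spin at 100,000 × g for one hour and blot equivalent amounts of all fractions, including the sarkosyl wash. Evidence for this effect is limited, so let recovery decide. Test cleavage before scaling up, because SB3-14 can inactivate TEV.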